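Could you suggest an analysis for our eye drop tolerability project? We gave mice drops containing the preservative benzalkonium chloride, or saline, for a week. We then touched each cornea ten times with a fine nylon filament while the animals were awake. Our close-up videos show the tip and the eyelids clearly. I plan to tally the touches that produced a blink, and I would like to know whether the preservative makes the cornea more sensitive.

Before tallying, sort the blinks by when they begin. Tear-deficient rat eyes can blink less during a press yet often as it ends, so a single tally can show hypersensitivity when the pressure response has dropped. That pattern is not established for your mice, so let the footage decide.

Have a masked scorer find contact and lift-off for every touch. Closure starting between them is a pressure response, including one that displaces the nylon. A fresh closure just after lift-off is a release response. Try half a second for that window, and adjust it on pilot clips until spontaneous blinks rarely intrude.

For each eye, report the percentage of valid touches with a pressure response as your sensitivity measure. Also give the percentage with only a release response, and the sum of the two. Compare these with equally long untouched stretches, and confirm that saline eyes answer roughly half the presses.

If release blinks are rare, the split changes little. If sensitivity falls while the sum rises, report reduced pressure responses with increased release blinking, without attributing the latter to pain.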